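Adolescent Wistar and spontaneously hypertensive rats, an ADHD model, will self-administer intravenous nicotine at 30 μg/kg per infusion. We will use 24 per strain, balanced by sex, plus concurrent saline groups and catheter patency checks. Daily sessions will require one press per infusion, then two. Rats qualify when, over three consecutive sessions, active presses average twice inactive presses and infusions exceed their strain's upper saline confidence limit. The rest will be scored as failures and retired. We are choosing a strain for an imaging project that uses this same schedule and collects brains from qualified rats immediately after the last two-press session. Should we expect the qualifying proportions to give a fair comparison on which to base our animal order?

Spontaneously hypertensive rats are hyperactive, so my first concern is that they could press their way to qualification without nicotine reinforcing anything. General activity should raise presses on both levers, though, which pulls the ratio toward one. Any liking for the lever or its cues should also appear in their own saline group and raise the infusion threshold. A restless rat therefore gains little. Inactive pressing might instead exclude some true nicotine takers, but the imaging project would reject those same animals, so that loss belongs in the estimate.

The rats are also maturing and learning throughout testing. Nicotine's aversive effects fade with exposure, and one strain may adjust more slowly when the requirement doubles. Some retired animals might well have qualified with another week. That would matter for a claim about eventual susceptibility to nicotine, but brains will be collected immediately after the last session of this same schedule. A rat that would have learned later supplies no usable brain, so scoring it as a failure is correct.

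Rapid adolescent growth can shift a catheter tip, and a rat receiving no drug could look like a poor learner. If the strains grew differently, that could distort the comparison. The patency checks already expose this, however, and the concurrent saline groups undergo the same surgery and development, so I see no hidden bias there.

That leaves sampling noise. With 24 rats and a qualifying rate near one half, each proportion has a standard error of about ten percentage points, and their difference about fourteen. A small gap will be inconclusive and the order size approximate, but this limits precision without favouring either strain.

Yes, I am fairly confident that the proportions will give a fair comparison for this purpose. They measure the yield of qualified rats under the schedule and deadline you will actually use, which is what the animal order depends on. Go ahead as planned.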